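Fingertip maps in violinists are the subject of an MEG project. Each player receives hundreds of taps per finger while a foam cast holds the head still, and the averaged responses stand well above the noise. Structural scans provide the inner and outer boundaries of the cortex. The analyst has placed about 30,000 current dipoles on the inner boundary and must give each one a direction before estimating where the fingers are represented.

Currents flow along cortical columns, producing a field Lus, where L is the three-component lead field, u the direction and s the amplitude. A column runs approximately from white vertex w to its pial partner p, giving u = (p − w)/‖p − w‖. Preserve these pairs during decimation and recompute Lu.

A surface normal additionally assumes a perpendicular crossing. Refining or averaging normals changes u by roughly 10°, below MEG's approximate 15° resolution, so expect no gain. Pairing changes it by about 25°. Evidence is limited, so check that free energy rises by more than 3.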